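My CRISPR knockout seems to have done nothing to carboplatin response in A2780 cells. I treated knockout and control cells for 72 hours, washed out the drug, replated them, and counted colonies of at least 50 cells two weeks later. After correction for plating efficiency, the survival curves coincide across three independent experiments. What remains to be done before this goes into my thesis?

People usually read overlapping curves as no detectable effect, which can mislead when carboplatin plates are stained at 72 hours and doomed cells may still be counted. You scored colonies two weeks after washout, however, so your survivors had to keep dividing, and the usual reading holds. No longer assay is needed. Fit each experiment's survival curves, calculate the knockout-to-control ratio of doses giving 50% survival, and obtain a confidence interval from the log ratios. If it includes 1, report no detectable change in clonogenic survival, stating both treatment and recovery times.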